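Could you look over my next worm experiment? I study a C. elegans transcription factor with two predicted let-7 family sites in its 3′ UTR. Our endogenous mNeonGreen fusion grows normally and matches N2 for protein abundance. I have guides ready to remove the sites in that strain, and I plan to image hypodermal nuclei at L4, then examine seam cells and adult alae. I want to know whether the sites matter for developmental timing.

Inject N2 as well, and let those lines decide the timing question. Your fusion could pass both checks yet be just weak enough that an excess does no harm. You need separate injections because crossing cannot practically separate the tag from an adjacent edit.

Delete the sites precisely, singly and together, in each background, and keep both parents. Removing the whole UTR could also remove positive elements.

Use the tagged worms for expression. Divide background-subtracted mutant fluorescence by that of the tagged parent, matching stage and cell type. Confirm by RT-qPCR that mRNA changes similarly in both backgrounds.

Pilot 15°C, 20°C and 25°C, then count seam cells and grade alae in all lines together. Similar derepression with milder defects in tagged worms implicates the tag. Follow up by measuring a direct target in both parents.

Before calling either site dispensable, remove a parallel repressor, if one is known, and compare against that mutant alone.

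The evidence for such masking comes from one protein with one tag, so yours may prove fine.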